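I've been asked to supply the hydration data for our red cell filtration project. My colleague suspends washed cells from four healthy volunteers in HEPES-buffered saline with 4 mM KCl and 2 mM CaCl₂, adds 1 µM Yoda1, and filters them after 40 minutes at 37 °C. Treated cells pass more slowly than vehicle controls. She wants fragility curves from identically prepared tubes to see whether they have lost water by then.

My first question is whether water loss is plausible that soon. It would be doubtful in RPMI/Albumax, where this dose needs around 6 hours to produce measurable dehydration, probably because calcium is scarce. Her tubes contain plain saline with 2 mM calcium, though, and there the response appears within 30 minutes. I can use her 40-minute endpoint and have no reason to book an overnight series.

I'll prepare a treated and a vehicle tube for every volunteer. At 40 minutes, I'll pipette 10 µL portions into 250 µL of each hypotonic saline dilution, leave them for 5 minutes, spin, and read the supernatants at 415 nm. Four-parameter sigmoids will give me the tonicity at half-maximal lysis, and I'll subtract each vehicle value from its treated partner.

A negative difference will mean the cells were dehydrated at the time of filtration. I can back that up with wet and dry pellet weights. If I see no difference, I'll examine the Yoda1 stock and my dilutions.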